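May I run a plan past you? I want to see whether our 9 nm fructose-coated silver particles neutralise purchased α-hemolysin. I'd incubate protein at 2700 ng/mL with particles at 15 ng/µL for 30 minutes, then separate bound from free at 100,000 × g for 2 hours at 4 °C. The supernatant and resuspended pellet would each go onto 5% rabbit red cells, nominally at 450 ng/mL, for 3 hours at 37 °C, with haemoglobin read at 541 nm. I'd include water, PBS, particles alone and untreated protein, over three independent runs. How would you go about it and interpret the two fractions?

My first question is whether the spin itself could inactivate the protein. It would have to remove much of the activity to mimic neutralisation, and two cold hours at these modest pressures should not unfold a soluble 33 kDa protein. I would expect only minor handling losses, which spinning the untreated protein in matching tubes would capture.

Will the fractions separate? I roughly estimate several hundred svedbergs for the silver, against about three for free monomer. The particles should pellet readily while free protein moves only a millimetre or two, leaving a little carryover.

I also wonder about saturation, since rabbit cells are very sensitive and 450 ng/mL could conceal partial neutralisation. A short dilution series would resolve that.

I would go ahead, bringing both fractions to the starting volume before the sixfold dilution, removing cells before reading, and correcting for particles alone. Against spun protein, reduced supernatant lysis indicates removal by the particles. If the pellet supplies the missing activity, the protein bound but remained active or was released. If both fractions are weak, that supports neutralisation, and an immunoblot of the pellet would confirm the protein is there. A fully active supernatant across dilutions means little binding.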